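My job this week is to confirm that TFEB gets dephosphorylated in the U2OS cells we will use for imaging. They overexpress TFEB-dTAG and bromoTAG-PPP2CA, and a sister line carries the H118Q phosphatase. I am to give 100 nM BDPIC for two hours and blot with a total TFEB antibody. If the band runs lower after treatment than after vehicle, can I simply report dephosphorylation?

I want to think about when a bridging compound can mislead. The case I remember is TFEB-Halo with dTAG-PPP2CA, also in U2OS cells. There the chloroalkanes HDPIC and PhosTAC7 make TFEB fade as the dose goes up, with no move to a faster band. Anyone looking only at a phospho-specific blot could take that loss for success.

My constructs have no HaloTag, though, and my compound is BDPIC. This bromoTAG and dTAG pairing dephosphorylates overexpressed TFEB, the effect needs the active enzyme, and 100 nM for two hours is a working condition. I will also be reading the position of total TFEB. Having less of a protein would dim its band, but would not create a faster one. I therefore have no reason to retag anything or to validate a new pairing.

The ordinary procedure will do.

1. I will seed both lines and give each either 100 nM BDPIC or the same volume of vehicle.
2. After two hours, I will lyse the cells on ice with protease and phosphatase inhibitors.
3. I will load equal amounts of protein in neighbouring lanes and run the gel far enough to separate the TFEB forms.
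4. I will probe for total TFEB and a loading control.
5. I will compare each treated lane with its vehicle lane, looking for a downward shift with the active enzyme and none with inactive H118Q.

If someone later asks about a particular residue, I can add its phospho-antibody and divide that signal by total TFEB. This week's question only needs the mobility. When the band moves down in that pattern, I will record it as BDPIC-induced dephosphorylation and pass the cells on for imaging.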